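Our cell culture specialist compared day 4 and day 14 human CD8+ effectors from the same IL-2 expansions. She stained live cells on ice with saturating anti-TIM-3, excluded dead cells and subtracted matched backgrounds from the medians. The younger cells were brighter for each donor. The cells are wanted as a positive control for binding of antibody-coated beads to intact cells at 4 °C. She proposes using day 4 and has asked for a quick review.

Staining intact cells is the standard way to compare TIM-3, and its weakness is that it cannot see protein inside them. This causes trouble when the question is how much TIM-3 a cell contains. Late effectors grown in IL-2 can hold a large internal pool, so their surface signal may fall while their total rises. A claim about overall expression would call for both measurements.

Here, however, the cells will meet antibody-coated beads while intact and cold. The beads can reach only TIM-3 exposed on the plasma membrane, which is the pool she measured. Whatever the older cells hold internally cannot contribute to binding, so a permeabilized stain or immunoblot would not change her choice.

Her comparison is sound as it stands. The antibody was saturating, dead cells were excluded, and each donor was compared with itself after background subtraction. She should go ahead with day 4 cells and record in her notes that they had the higher surface TIM-3.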